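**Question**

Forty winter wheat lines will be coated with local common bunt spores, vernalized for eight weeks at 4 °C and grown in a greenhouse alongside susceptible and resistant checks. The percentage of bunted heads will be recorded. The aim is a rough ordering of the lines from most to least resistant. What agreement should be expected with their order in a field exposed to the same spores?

**Model answer**

Indoor plants are being used to predict outdoor behaviour, and artificial rearing often inflates susceptibility. In bunt, prolonged cold probably weakens some resistances, so lines can exceed 10% indoors while passing in the field. This misleads when the cutoff is used to declare genes overcome, a decision that requires field trials.

Here, however, only an approximate order is wanted, and no line is judged against a threshold. Greenhouse and field rankings agree broadly, even though indoor percentages tend to be higher. Expect strongly resistant lines to stay nearly clean and very susceptible ones to be heavily bunted, with some reshuffling between.

The plan suits its purpose. Calculate 100 × bunted heads / total heads for each line, and rank them as planned.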